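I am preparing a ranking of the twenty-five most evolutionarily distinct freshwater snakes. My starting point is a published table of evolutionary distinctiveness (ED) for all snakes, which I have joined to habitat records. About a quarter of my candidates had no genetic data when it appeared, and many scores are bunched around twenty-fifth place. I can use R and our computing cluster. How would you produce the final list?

Most people would sort the table and take the top rows, but that treats imputed scores as equal to tree-derived ones. Scores from an incomplete tree can remain reliable, while imputed ones err according to the method. Genus or family means tend to be about 40% too high, and sharing relatives' ED about 30–50% too low. Hybrids can be right on average yet inflate a particular clade. I would proceed as follows.

1. Label each score as tree-derived or imputed, and look up the method. Count imputed snakes above or near the cutoff, and inspect those far below it. If none could qualify even allowing for underestimation, sorting is adequate.

2. Get the best-sampled dated phylogeny of all snakes and impute the missing species' positions. This is the essential change. Fix the molecular topology, constrain each absentee to its genus or family, and sample complete trees, for example using PASTIS and MrBayes with a pure-birth prior.

3. On every tree, compute ED = Σ(L/n) along the root-to-tip path, with L the branch length and n its number of descendant species. Use picante::evol.distinct with type = "fair.proportion".

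4. Order species by median ED, and select freshwater snakes afterwards so that terrestrial relatives still count. Record how frequently each makes your twenty-five.

5. Plot published scores (y) against recalculated ones (x), coloured by method, and calculate each group's median log(old/new). Inspect families separately, as some may be underrated. Tree-derived points should lie near the 1:1 line. If they do not, review dating and sampling. Results differ among labs, so this is your test of whether the pattern holds in snakes.

Should recalculation be impossible, rank only tree-derived scores and judge the others on independent evidence. A split from the closest living relative older than the cutoff ED supports admission. Report species lacking evidence either way as unresolved. In either case, state your taxonomy, because oversplitting lowers ED even on complete trees.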